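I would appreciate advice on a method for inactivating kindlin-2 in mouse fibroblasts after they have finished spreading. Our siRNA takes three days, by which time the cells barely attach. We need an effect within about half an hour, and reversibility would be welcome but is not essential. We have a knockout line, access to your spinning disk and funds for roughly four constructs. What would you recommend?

I would use knocksideways: rescue your knockout with FKBP-tagged kindlin-2, then trap it on mitochondria with a dimerising drug. Kindlin-2 exchanges readily at adhesions, so depletion within half an hour is realistic, though effectively irreversible.

1. Make two constructs first, GFP-FKBP-kindlin-2 and a mitochondrial outer membrane mCherry-FRB trap carrying T2098L. Tag kindlin at its N terminus, which is well tolerated. The FRB mutation lets you use the rapalog AP21967 and largely avoid inhibiting mTOR.
2. Make stable lines and sort for near-endogenous kindlin and high trap expression, since too little trap is a common cause of failure. Knockout cells attach poorly, so keep the floating cells during transduction.
3. Confirm that spreading is rescued, and check for kindlin-1, which could compensate.
4. Let cells spread on 10 µg/ml fibronectin for two to three hours, then add about 500 nM AP21967 in warm medium. Image on the spinning disk every minute for an hour at 37 °C.
5. Include vehicle and drug-treated cells lacking the trap. Measure GFP loss from adhesions and cell area, and stain parallel dishes for paxillin and active beta-1 integrin (9EG7), since adhesions may change before shape does. Add fixative directly, as washing can remove the most affected cells.

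Keep the other two constructs in reserve. If kindlin remains at adhesions despite excess trap, spend them on the AID2 degron system, using mAID-tagged kindlin-2, OsTIR1(F74G) and 1 µM 5-Ph-IAA. This removes the protein and reverses over hours after washout, but thorough depletion may take an hour or more, so run a western time course.

If trapping works and you then want rapid reversal or local control, use them instead for an iLID version, with SspB on kindlin and iLID on mitochondria. Your 488 nm line will drive recruitment, which reverses within minutes in darkness. Sequestration is often less complete, and you would need red or far-red reporters.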